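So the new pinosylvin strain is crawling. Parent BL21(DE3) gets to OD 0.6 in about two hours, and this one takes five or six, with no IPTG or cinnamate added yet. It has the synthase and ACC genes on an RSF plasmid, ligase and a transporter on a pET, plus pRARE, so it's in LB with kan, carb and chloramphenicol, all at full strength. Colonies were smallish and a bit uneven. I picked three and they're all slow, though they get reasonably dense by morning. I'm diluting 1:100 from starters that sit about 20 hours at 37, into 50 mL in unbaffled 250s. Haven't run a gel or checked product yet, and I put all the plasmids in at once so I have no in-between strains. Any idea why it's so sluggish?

My best bet is leaky T7 expression on top of the burden of three plasmids. BL21(DE3) makes some polymerase without IPTG, especially in stationary phase in LB, and both transporters and excess ACC can be toxic. The high copy number of RSF makes that worse. Three slow colonies point to the design more than to a bad clone.

Your starters are the next suspect. Twenty hours at 37 °C encourages leak, costs viability and destroys the carbenicillin, so some of the delay may be lag. Triple antibiotic selection probably adds a little as well.

For the next run, retransform and include 1% glucose in the plates and starters to suppress leak. Grow starters for 12 to 14 hours at 30 °C, resuspend in fresh medium and inoculate at OD 0.05. Use about 25 µg/mL kanamycin, 50 carbenicillin and 17 chloramphenicol. Keep glucose to about 0.2% in the production flask so that it interferes less with induction.

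To separate the causes, grow that starter with and without glucose, at full and reduced antibiotics, and plot log OD alongside a culture started your usual way. Rescue by glucose indicates leak, a late start followed by a normal slope indicates the starter, and improvement with less antibiotic indicates selection stress. On the same day, transform each plasmid singly, with empty vectors if you have them. Colony size the next morning will often identify the offender.

If it is the pET, try dropping the transporter, since cinnamate enters E. coli reasonably well unaided. If it is the RSF, move ACC to a lower copy vector or weaker promoter. Drop pRARE if your genes are codon optimised. BL21-AI is a tighter fallback host, induced with arabinose plus IPTG.

Check production before rebuilding anything, though. Induce at OD 0.6 with 0.1 mM IPTG at 25 to 30 °C, add 0.5 to 1 mM cinnamate, and analyse an ethyl acetate extract at 24 and 48 hours. A slow strain that produces reproducibly may be all you need.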